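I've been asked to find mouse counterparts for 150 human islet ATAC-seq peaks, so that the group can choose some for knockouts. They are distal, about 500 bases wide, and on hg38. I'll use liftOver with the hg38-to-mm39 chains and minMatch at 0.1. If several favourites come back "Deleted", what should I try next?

A mix-up of builds is the usual suspect, but my peaks and chains are both hg38.

What strikes me is that every rejection would come from one precomputed set of matches. Whatever was filtered out when such a set was made stays out, however gently I query it. Here that set is the chain file, so lowering minMatch further can't recover a "Deleted" peak. I'd be striking off some candidates that do have mouse sequence to knock out.

My next move should be an alignment built independently, because different pipelines miss different regions. I'll query the peaks against Ensembl's mammalian EPO, converting coordinates if its assemblies differ, and keep any with at least one base aligned to a mouse base. Some rescues may be false, so I'll check the flanking genes and how much sequence aligns before anyone designs guides. A candidate gets marked non-alignable only if both the chains and EPO fail to place it.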